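Leave a process out of a model, and the terms you kept will do its work. Air quality chemists meet this when they divide airborne carbon among sources using marker compounds. Omit gas combustion, and garbage burning's share can rise substantially, probably because something must account for the gas markers. The fit hardly worsens, so goodness of fit is a poor guide to completeness.

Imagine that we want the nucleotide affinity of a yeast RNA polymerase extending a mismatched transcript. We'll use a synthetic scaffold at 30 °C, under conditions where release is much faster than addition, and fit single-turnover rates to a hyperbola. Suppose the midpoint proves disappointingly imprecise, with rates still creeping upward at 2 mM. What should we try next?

Our equation, like that list of sources, admits only certain explanations. Every rise in rate must be credited to filling one site. If nucleotide also helps in another way, the midpoint inherits the effect, as garbage inherits the gas markers.

In one DNA polymerase's mismatch extension, the midpoint can overshoot the net Kd about four- to thirteenfold, possibly because a second nucleotide stimulates incorporation. We can only suspect this of our enzyme, but adding higher concentrations might just sharpen an underestimate of its affinity.

So measure binding next, because fast release doesn't make a rate midpoint a Kd. Find a binding reporter that preserves activity and fidelity, block chemistry with a 3′-deoxy transcript, and titrate from far below the midpoint. Compare blocked and extendable transcripts by stopped-flow, then fit binding and product data together. If no reporter works, publish the midpoint as Km.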